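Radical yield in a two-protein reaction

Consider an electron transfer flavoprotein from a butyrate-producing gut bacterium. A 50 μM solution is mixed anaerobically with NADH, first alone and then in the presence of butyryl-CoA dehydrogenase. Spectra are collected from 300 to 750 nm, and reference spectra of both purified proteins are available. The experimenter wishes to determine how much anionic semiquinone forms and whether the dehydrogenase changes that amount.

Binding can depress semiquinone absorbance while raising its yield, so fitting with free-protein references may undercount the radical. Evidence is limited to one protein pair, so test your own. Prepare semiquinone by anaerobic dithionite titration, add partner without further reductant, and compare the spectrum with the dilution-corrected sum of the separate spectra. Confirm by electron paramagnetic resonance (EPR) that no radical was lost. Then freeze matched reaction endpoints with and without partner. Report yields from their EPR double integrals, corrected for resting signal and calibrated against spin standards under identical, nonsaturating conditions.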